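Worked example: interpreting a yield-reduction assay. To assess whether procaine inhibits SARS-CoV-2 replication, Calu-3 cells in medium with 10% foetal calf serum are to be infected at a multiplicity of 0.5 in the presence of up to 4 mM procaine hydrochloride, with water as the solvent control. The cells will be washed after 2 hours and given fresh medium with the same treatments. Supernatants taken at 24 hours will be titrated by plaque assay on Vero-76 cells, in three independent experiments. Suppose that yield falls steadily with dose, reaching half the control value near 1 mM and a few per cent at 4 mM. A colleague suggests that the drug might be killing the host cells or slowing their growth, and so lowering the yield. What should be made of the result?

Your plaque count measures infectious particles released by the whole well, so it can fall because there are fewer producing cells or because each releases less infectious virus. Your colleague's suggestion is fair, and we can ask what it would predict if procaine had no effect on the viral cycle.

Slower growth cannot do much. Calu-3 cells double roughly every two to three days and are usually infected near confluence. Even complete arrest for 24 hours would leave you with roughly 70 to 80% of the control cell number, whereas you have a few per cent of the yield.

Killing would have to remove or disable about half the cells at 1 mM and most of them at 4 mM. Millimolar doses sound high, but procaine is among the least cytotoxic local anaesthetics, and substantial killing within a day would generally be expected nearer 10 mM or above, as a rough estimate. Some stress at 4 mM is plausible, as is vacuolation, since this weak base accumulates in acidic compartments. Destruction of the monolayer is unlikely, however, and would be obvious under the microscope. Toxicity alone should give you a nearly flat curve at 1 mM and at most a modest drop at the top dose.

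Procaine carried over in the supernatant could also suppress plaques on the Vero cells. But countable wells will typically be diluted a hundredfold or more, leaving at most about 40 μM, far below the active range.

I would read this as real inhibition of infectious virus production, with a half-maximal concentration near 1 mM. Report a matched 24-hour viability measurement on uninfected cells alongside it, which I expect to show largely intact cultures. The effect may well act through host processes, and the assay does not identify the affected step. It is also weak in potency, requiring concentrations far above tolerable plasma levels.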